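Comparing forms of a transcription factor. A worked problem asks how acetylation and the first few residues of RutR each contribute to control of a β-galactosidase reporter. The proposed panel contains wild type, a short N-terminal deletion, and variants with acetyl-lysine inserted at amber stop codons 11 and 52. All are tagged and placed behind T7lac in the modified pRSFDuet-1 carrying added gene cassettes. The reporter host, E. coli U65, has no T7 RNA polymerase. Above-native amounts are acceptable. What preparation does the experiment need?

Immunoblot the existing constructs across an IPTG series before rebuilding any of them. In U65 this plasmid produces above-native, IPTG-adjustable RutR, so subcloning on the assumption of silence would discard a working tool.

Grow cultures with 0, 3, 10, 100 and 1000 µM IPTG and harvest at OD600 0.6. Include empty vector, plus a strain whose chromosomal rutR bears the same tag. Normalize to total protein. Keep a construct whose signal is graded and sufficient, or constant at a suitable level. Try another promoter or vector for one that is too weak, or too strong without inducer. Do not treat uninduced cells as RutR-free.

Next, equalize abundance. Hold the position 52 variant at 1 mM IPTG and titrate wild type at 0, 3, 5, 10 and 15 µM. In this system, wild type at 10 µM roughly matches that variant, but choose the pairing from your own blot. Assay empty vector at both doses to expose effects of IPTG alone.

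Blot every member of the panel. With this host and plasmid, an amber codon at position 11 or a short N-terminal deletion leaves no detectable RutR, so their reporter values cannot measure the protein's activity. Both can be made in BL21(DE3), which has T7 polymerase. Try that host for them, comparing activities only against wild type at similar abundance in the same host.

A reader asks, "What is copying the gene, then, and do I need to know before I start?"

The cause is unsettled. The host's polymerase might start in the backbone or the added cassettes and run through the lac operator, which IPTG controls. You do not need the answer, because the blot measures the protein however it was transcribed. Run the series, and assay the pair that matches in its current plasmid.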